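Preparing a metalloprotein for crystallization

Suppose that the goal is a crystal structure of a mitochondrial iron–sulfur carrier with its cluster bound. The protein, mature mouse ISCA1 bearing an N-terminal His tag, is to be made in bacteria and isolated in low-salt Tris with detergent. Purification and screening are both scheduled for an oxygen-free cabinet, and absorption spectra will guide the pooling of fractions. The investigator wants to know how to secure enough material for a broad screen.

The construct itself is the telling detail. His-tagged mouse ISCA1 can precipitate when purified without oxygen, whether from its cluster's redox behavior or from borderline solubility aggravated by handling. In air it purifies with nearly one transferable [2Fe–2S] cluster per dimer. Loading and transfer vary between laboratories, so measure both before screening. Air can also alter some proteins' clusters without removing them, so any redesigned construct should be purified both ways, with the anaerobic product preferred if the spectra differ. For the present construct, purify in air and choose the screening atmosphere separately.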